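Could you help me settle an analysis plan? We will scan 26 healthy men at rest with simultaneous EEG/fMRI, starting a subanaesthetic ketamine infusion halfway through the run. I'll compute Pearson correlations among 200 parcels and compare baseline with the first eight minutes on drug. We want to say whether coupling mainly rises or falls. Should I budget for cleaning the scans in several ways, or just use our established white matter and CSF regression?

Budget for several, because the cleaning can decide your answer. In this setting, tissue regression gives mostly increases. Remove noise components found by independent component analysis (ICA), and the same scans give far more changes, mostly decreases. ICA probably reduces drug-related artefacts, though it may take neural signal too.

Plan three models, each with 24 motion terms and a 0.01 Hz high-pass filter. The first is your established regression. The second adds ICA noise regressors picked by a classifier such as FIX. The third replaces those with equally many surrogates, each phase-randomised until it correlates below 0.1 with its original.

Count significant increases and decreases under each. If ICA and the surrogates move the balance alike, suspect nonspecific signal loss from extra regressors. Here, expect the surrogates still to give increases, which shows that the content of the removed components matters.

Should all three agree, report that direction. Otherwise, try ICA first as your working analysis, present the results together, and state that the direction depends on the clean-up.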